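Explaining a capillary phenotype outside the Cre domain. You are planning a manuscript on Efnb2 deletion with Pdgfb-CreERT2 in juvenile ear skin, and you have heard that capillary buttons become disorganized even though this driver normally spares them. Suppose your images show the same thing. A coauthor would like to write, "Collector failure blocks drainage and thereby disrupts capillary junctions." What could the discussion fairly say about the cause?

State the defect plainly and describe it as probably secondary to collector damage. Impaired lymph flow is one possible link, and junction images do not demonstrate it. The abnormal vessels might instead have lost Efnb2 through undetected recombination. Loss in blood vessels could also contribute, although their junctions and basal permeability remain normal.

Before drafting, compare VE-cadherin and LYVE1 staining in reporter-carrying mutants and induced Cre-positive control littermates, blind to genotype. Follow each scored capillary to its blind end so that LYVE1-positive mutant collectors are excluded. Then check which cells are abnormal. If only reporter-positive cells are affected, write that the pattern points to local deletion. If reporter-negative capillaries are affected, write that it favors an indirect effect, without describing their Efnb2 as proven intact.

In the second case, replace your coauthor's sentence with this wording: "Button junctions were disorganized in reporter-negative capillaries. This defect is probably secondary to collector damage, possibly through impaired drainage." Name the two alternatives in the next sentence, and keep the flow mechanism out of the title.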